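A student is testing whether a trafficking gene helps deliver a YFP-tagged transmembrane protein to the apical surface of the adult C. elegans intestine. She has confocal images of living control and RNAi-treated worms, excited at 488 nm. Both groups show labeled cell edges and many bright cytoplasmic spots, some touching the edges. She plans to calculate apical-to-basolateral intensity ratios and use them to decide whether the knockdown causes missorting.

A hasty ratio would credit the protein with light from autofluorescent gut granules. Granules near the basolateral edge inflate the denominator and can imitate missorting, especially if RNAi changes their number or position.

**Question 1. How can she remove that light and keep the reporter?**

She can fix the worms briefly with heat alone. This nearly eliminates gut autofluorescence at 488 and 561 nm, and membrane-anchored proteins usually remain bright and in place.

She rinses day-one adults in S medium and leaves them in minimal liquid in a 1.7 ml polypropylene tube. She omits levamisole, which can cause artifacts during fixation. She adds about 1 ml of 95°C water, cools promptly, lets the worms settle and returns them to S medium. Timing needs a pilot, from a few seconds to a minute, to find the shortest treatment that clears the granules. She mounts the worms on a grooved 10% agar pad trimmed smaller than the coverslip and seals with beeswax.

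**Question 2. How does she know it worked?**

The method has little quantitative support, so she images fixed animals and live siblings in 3 mM levamisole on one day, with identical acquisition and display settings. For untagged worms from each RNAi condition, she uses mean intestinal intensities to calculate (fixed − background)/(live − background), which should be much less than one. For tagged worms, she compares both brightness and organization away from granules. Any soluble, peripheral membrane, nuclear interior or mitochondrial co-marker should be imaged live, because these become dim or disorganized.

**Question 3. Can she now trust the ratio?**

She needs one more check. Heat turns the ribbon-like lumen into a round tube, and polarity ratios have not been validated after fixation. She calculates (apical − background)/(basolateral − background) in matched optical sections, then repeats this on granule-free stretches of live animals. She should conclude missorting only if both preparations support the shift.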